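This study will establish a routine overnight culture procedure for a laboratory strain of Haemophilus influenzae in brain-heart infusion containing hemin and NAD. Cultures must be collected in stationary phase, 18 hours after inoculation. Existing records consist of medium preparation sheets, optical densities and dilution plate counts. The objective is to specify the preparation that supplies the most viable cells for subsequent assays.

**Factor.** We will compare starting pH values of 7.5, 8.5 and 9.0, using equal inocula on three independent days. A narrow range around neutrality could miss a gain of about fourfold, because the organism tolerates an alkaline start and then acidifies its medium. We will set pH after autoclaving, filter, and supplement immediately before inoculation.

**Primary outcome.** Viability at 18 hours will be expressed as CFU/ml, calculated by multiplying colonies by the dilution factor and dividing by the milliliters plated. Final pH will be recorded to aid interpretation. Optical density will not determine the choice, since dead cells contribute to it.

**Decision.** We will report each condition's count relative to that day's pH 7.5 culture and select the highest-yielding condition compatible with the downstream assay.

**Scope.** Prior evidence is sparse, so a win for 9.0 will establish only that it is the best level tested. Any change of strain, medium, atmosphere or harvest time will require retesting. Ornithine-supplemented broth is excluded because decarboxylase-positive strains make it alkaline and can lose nearly all viability.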